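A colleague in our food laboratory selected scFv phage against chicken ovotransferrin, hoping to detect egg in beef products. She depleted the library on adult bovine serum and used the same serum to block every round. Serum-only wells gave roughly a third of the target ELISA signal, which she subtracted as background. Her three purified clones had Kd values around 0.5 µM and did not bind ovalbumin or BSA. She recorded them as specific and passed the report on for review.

Bovine serum is rich in transferrin, a structural relative of ovotransferrin, and that protein is missing from her controls. Depleting on serum does not establish that transferrin binders were removed. The signal she subtracted could come from those very clones, and negative results with two unrelated proteins only argue against general stickiness.

Before the report is approved, she should measure each clone against purified bovine transferrin and ovotransferrin in parallel. A twofold series from about 0.08 to 10 µM is a suitable start, extended downward if it saturates. She should retain BSA at the top concentration and add an unselected scFv with the same framework.

The figure to report is Kd(bovine transferrin)/Kd(ovotransferrin), obtained with one assay orientation and fitting model. Any Kd beyond the tested range is approximate. A ratio close to one would disqualify a clone, particularly as beef itself contains transferrin. Her clones may still prove selective, since background alone does not identify its cause. If they do not, she can change blocker, counter-select with purified bovine transferrin and repeat the measurements.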